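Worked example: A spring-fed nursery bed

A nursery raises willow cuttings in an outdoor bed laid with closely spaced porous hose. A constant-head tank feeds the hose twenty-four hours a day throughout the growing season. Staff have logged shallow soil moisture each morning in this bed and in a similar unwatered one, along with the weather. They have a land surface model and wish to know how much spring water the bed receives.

First match the model's delivery schedule to the real one. This matters when water comes in bursts, which can leave modeled soil persistently wetter than the same volume supplied evenly. An offset of 0.01 cm³/cm³ can change the answer by at least a fifth, so treating morning watering as continuous may inflate totals by half while tracking weekly changes well. Here the hose flows at all hours, and the ordinary constant rate is appropriate.

Check the model's offset in the unwatered bed, leaving the irrigated readings unscaled. For each window of 16–24 days, simulate about 100 constant rates spread evenly around a plausible value. Calculate w = exp(−Σ(observed − simulated)²/(2σ²)), with σ the standard deviation of observation error, and scale the weights to sum to one. Irrigation is the weighted mean water input minus precipitation. Resample the states and advance.

Experience differs between models, and sprinkler sensitivities may not transfer to hoses. Recover a known synthetic supply to check seasonal bias and window length, then sum the windows.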